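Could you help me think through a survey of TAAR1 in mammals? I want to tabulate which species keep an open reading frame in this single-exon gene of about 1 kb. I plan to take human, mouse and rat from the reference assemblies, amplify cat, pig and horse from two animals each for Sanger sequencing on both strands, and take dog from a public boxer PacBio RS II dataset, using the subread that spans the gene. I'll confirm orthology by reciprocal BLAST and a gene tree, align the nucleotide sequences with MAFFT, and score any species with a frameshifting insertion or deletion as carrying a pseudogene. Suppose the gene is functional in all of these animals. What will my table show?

Your scoring rule treats a single frameshifting insertion or deletion as gene loss, so the table depends on each sequence being essentially free of indel errors across about 1,000 bases.

Six of the species should meet that standard. The human, mouse and rat references are highly accurate consensus sequences, and Sanger reads from both strands in two animals should settle cat, pig and horse.

Could sequencing error create a frameshift in dog? It would be unlikely in a deeply covered, polished assembly, but you are using one RS II subread, which is a single pass over a single molecule. Its error rate is roughly 10–15%, and most of those errors are insertions and deletions. You should expect on the order of a hundred spurious indels in this gene, mostly one base long, so the chance of recovering an unbroken reading frame is effectively zero.

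Your other checks will not remove these errors. The read should still be similar enough for reciprocal BLAST to identify TAAR1 and for the tree to group it with the other orthologs, probably on a long branch. MAFFT will simply place gaps at the errors, and your rule will count them as mutations. The warning sign will be dozens of tiny gaps scattered through the dog sequence alone.

Amplify and Sanger sequence the gene from two dogs, as you are doing for cat, pig and horse. Alternatively, build a polished consensus from many independent reads and check any remaining frameshift against Illumina or Sanger data. Until then, dog should be entered as undetermined.

As currently planned, your table will show intact TAAR1 in human, mouse, rat, cat, pig and horse, and will falsely list dog as carrying a pseudogene.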